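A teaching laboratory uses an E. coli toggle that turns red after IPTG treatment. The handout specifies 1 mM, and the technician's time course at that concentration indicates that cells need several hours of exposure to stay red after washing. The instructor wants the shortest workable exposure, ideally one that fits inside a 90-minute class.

**1. Does the time course rule out induction within one class?**

No. It describes only 1 mM. A dose sufficient for long induction may relieve repression too slowly or incompletely for a short pulse. A roughly fivefold increase can turn hours into tens of minutes, although evidence across circuits is limited and this strain must be tested.

**2. What should the technician do next?**

She should pair each of 1, 2.5, 5 and 10 mM with 15, 30 and 60 minutes and the established exposure, watching for impaired growth. After washing twice and allowing several doublings, she should score red cells against untreated ones. A similarly pulsed strain lacking feedback must end up off. She can then choose the shortest pulse that switches enough cells and record its dose, switched fraction and scoring time.

**3. Should she keep adding IPTG until every cell switches?**

No. The response may level off well below 100%, and she should stop at that plateau or at toxicity. Failure after merely doubling the dose is no reason to stop, however, because the threshold may lie higher.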